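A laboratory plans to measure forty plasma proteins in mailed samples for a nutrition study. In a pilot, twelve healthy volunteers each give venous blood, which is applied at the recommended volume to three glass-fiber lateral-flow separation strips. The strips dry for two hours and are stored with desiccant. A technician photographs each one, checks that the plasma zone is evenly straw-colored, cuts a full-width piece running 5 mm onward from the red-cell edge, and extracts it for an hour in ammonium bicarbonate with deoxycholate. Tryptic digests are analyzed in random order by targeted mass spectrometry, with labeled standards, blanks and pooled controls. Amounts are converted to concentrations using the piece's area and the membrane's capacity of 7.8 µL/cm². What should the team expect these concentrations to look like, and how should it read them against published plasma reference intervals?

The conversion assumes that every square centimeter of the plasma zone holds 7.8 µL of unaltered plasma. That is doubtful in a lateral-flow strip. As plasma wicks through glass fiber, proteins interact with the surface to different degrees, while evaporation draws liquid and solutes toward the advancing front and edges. These processes pull in opposite directions, so the useful question is whether a piece from one end represents the whole zone, and what measurement would show it. Triplicates cut at the same place cannot, because they share any positional bias.

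Which end is richer had to be discovered by cutting strips up and could not have been inferred. The first few millimeters past the red cells tend to yield considerably more protein per area than the rest, even when the plasma looks clean. That knowledge is limited and may vary by device, but most of the forty concentrations will probably read high together. This would not demonstrate good nutrition or hemolysis.

The team should withhold comparison with reference intervals and measure successive 5 mm pieces along a few donors' strips, comparing amounts before normalization. It should then sample a long, consistently placed piece beyond the enriched band, provisionally 5 to 20 mm from the red cells. Intervals become usable only for proteins whose ratio to matched liquid plasma holds steady across donors.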